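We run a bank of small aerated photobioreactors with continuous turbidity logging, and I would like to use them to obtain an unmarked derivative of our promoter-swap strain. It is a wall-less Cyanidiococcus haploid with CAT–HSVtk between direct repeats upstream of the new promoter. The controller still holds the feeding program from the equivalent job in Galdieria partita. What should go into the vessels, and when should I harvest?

Fill them with chloramphenicol-free MA and make the selective drug 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL. If your Galdieria recipe specifies ganciclovir, change that line. It restrains CAT–HSVtk Cyanidiococcus so weakly that a healthy turbidity curve could consist almost entirely of unchanged cells. In contrast, HSVtk activates 5-FdU into a lethal inhibitor of thymidylate synthase.

Run in batch mode so that dilution cannot wash out the scarce recombinants. Assign treated and untreated vessels to both your strain and its wild-type parent. The concentration was established in just one background, so bracket it with half and double doses.

Sample on day 7 and choose the condition that kills most engineered cells but leaves the parent viable. Should all doses merely slow growth, test a different HSVtk substrate.

Leave the selected vessel running through the flat trace, and harvest after regrowth at roughly three weeks. Turbidity cannot distinguish excision from an inactivating HSVtk mutation, so finish by isolating clones, amplifying across the locus and within the cassette, and checking that chloramphenicol inhibits them again.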